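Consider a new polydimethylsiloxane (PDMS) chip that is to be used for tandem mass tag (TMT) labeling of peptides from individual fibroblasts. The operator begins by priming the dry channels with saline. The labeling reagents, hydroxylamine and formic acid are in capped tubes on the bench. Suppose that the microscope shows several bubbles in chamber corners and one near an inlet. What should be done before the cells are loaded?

Treat these bubbles as ordinary trapped air, and degas the chip in the usual way. Use degassed saline, close the outlets and apply gentle pressure within the device's normal operating range. Because PDMS is permeable to gas, the trapped air gradually escapes through the walls. Inspect the chambers again and confirm that liquid flows freely.

TMT work does have a chemical source of bubbles. When a hydroxylamine quench is followed by formic acid inside PDMS, bubbles form and the channels darken. That problem is prevented by replacing hydroxylamine with Tris and allowing about an hour before acidification, which is how the later quench should be done if both steps are to take place on this chip.

At the priming stage, however, neither quencher nor acid has entered the device. Reagents in capped tubes cannot account for bubbles in the channels, whereas dry, water-repellent PDMS commonly traps air when first filled. Changing the quencher would do nothing to remove that air. Finish degassing, and load the fibroblasts once the chambers are clear.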